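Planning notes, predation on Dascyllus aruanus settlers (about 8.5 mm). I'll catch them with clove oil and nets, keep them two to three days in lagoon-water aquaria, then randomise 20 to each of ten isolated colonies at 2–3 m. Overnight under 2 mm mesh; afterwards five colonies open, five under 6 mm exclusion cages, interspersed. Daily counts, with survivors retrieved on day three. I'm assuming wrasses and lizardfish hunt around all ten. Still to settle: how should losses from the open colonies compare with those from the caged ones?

I first wonder whether clove oil, holding and transfer could kill enough of these tiny fish to obscure predation. Two to three days in aquaria should allow recovery and reveal most capture injuries, and the night under fine mesh protects them while they settle in. Randomisation then spreads any remaining harm across both treatments. It would have to kill most fish to hide the contrast, which seems unlikely, although lingering impairment could make open-colony predation somewhat higher than natural. I would take the starting count when the 2 mm mesh comes off.

I also notice that an 8.5 mm settler can probably slip through 6 mm mesh, so the cages keep larger predators out without necessarily keeping settlers in. Would many leave? Settled humbugs stay very close to their coral, and isolation discourages moving, so I expect modest emigration. Being able to leave either treatment actually makes the comparison fairer. Small predators living among the branches could still take caged fish, so I would check for and remove those beforehand, but the wrasses and lizardfish doing most of the hunting should be excluded.

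I therefore expect clearly greater losses from the open colonies, probably steepest in the first day or two, with most caged fish still present on day three. Caged losses give the background from handling, emigration and other causes, and the excess on open colonies is a reasonable estimate of predation by the excluded fish. Its size will depend on local predator activity.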